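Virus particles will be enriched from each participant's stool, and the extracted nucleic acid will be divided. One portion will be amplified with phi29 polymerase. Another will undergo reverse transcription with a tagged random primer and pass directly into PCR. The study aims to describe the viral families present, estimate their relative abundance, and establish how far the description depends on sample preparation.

Wherever Microviridae dominate the phi29 library, we predict a comparable or slightly greater share in its partner. The lack of second-strand synthesis does not exclude single-stranded DNA, which reverse transcriptase can copy and carried-over primer can plausibly tag a second time. We will record the ceiling on that carryover by multiplying the initial primer concentration by the fraction of the PCR volume transferred from reverse transcription.

Reads will be aligned to study assemblies and a gut virus catalog supplemented with RNA viruses. Family and genome-type proportions will be contrasted within participants, then recalculated after excluding Microviridae and Caudoviricetes.

Concordance will not count as evidence against an artifact, since both arms may enrich the same genomes. Abundance claims will instead rest on quantitative PCR of reserved, unamplified extract.

Support for our prediction is thin and inconsistent across laboratories, so the analyst must test it with single- and double-stranded standards added before splitting. Dividing their observed read ratio by their input mass ratio will estimate each arm's bias, with values above one indicating a single-stranded preference.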